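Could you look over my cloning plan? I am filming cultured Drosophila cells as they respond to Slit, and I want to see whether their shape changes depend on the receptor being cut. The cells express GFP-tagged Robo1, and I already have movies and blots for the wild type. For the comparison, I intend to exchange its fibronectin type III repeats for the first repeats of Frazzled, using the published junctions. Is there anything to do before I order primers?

Go ahead and order them. I would ask for cleavage-site mapping and a partner-binding screen if you were moving this design into Robo3, where, in culture, it fails to stop cutting and removes detectable association with RPTP69d, a promoter of surface expression. Since you are filming Robo1 and keeping the original junctions, you are using the design where it is known to work. Build and sequence the construct, confirm cleavage resistance on a routine blot, and film it beside wild type at similar surface expression with the same Slit preparation.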